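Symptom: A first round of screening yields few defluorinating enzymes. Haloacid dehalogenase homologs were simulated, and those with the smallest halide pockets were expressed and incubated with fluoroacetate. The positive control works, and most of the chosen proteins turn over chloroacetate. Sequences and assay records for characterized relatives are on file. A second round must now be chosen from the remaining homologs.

Action: Re-rank every candidate, including those already rejected, with a classifier trained on the complete sequences of assayed enzymes. Simulated pocket size does not reliably distinguish defluorinators, however convincing it looks in a few controls. Switching to tree position or active-site identity will not cure this, because the activities are mixed within clades and the C-terminus and other outlying residues contribute to specificity.

Add your first-round outcomes to the confirmed positives and negatives. Build a structure-aware alignment without trimming the ends, delete invariant columns, and one-hot encode what is left. Fit a random forest of 1,000 trees, tuned by cross-validation. Test it on whole clusters excluded from training, since close relatives flatter its accuracy, and compare it with a nearest-homolog prediction. Should both fail, simply pick a diverse set.

Otherwise, devote most of round two to varied sequences scoring above roughly 0.8, with a few lower scorers as a check. That cutoff is tentative, and the approach is only lightly validated, mainly for fluoroacetate. Verify hits using purified protein and ion chromatography, then refit.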